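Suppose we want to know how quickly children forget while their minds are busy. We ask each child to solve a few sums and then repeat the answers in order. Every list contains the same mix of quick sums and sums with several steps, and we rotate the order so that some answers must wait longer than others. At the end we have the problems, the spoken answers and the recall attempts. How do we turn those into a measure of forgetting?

Most of you would plot recall against the number of long sums that followed. After all, an answer's wait begins only once it has been computed, so why should its own sum matter? Yet children remember answers to long sums less well, even with position balanced. In a fixed mix, an answer with many long sums after it probably came from a short one. The easy answers get the long waits, and your curve flattens or even rises.

So score recall against what the child said, and compare delays only among answers sharing both position and own sum length. Then fit a logistic regression with a child intercept, categorical position, session, own sum length and the number of later long sums. The last coefficient measures forgetting, from time and interference together. Remove own length and refit. If that coefficient moves toward zero or turns positive, suspect masking.

Evidence on the size of this cost is limited, so estimate it yourself. Next time, assign each length independently, letting the number of long sums vary between lists.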